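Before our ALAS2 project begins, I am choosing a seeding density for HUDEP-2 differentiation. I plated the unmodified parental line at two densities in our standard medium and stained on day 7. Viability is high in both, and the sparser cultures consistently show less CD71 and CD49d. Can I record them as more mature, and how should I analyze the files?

Yes, you can. These two markers can fall without greater maturity when heme synthesis is defective and iron builds up, and then morphology has to decide the ranking. You used unmodified cells in standard medium, so that concern does not apply.

Gate on live singlets, keep the same marker boundaries for both densities, and compare the proportion of late cells across independent differentiations. Record the sparser cultures as further along on day 7. Once you start working with ALAS2 mutants, validate those gates against cytospins before reusing them.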